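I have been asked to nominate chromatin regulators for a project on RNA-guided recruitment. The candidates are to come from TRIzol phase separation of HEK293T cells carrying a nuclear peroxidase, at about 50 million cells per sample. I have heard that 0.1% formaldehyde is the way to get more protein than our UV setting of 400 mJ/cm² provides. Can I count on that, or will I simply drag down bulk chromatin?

Yes, I can count on much better overall recovery on blots in these cells, and the capture works in the nucleus. Histone H3 and actin stay out, and known binders still need RNase to emerge. What I cannot promise is a gain for every regulator, or that each hit touches RNA itself. I will label first, fix with 0.1% formaldehyde for 10 minutes at room temperature, and quench in 125 mM glycine for 5 minutes. My best nominees will then get a 254 nm UV capture alongside an uncrosslinked sample.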